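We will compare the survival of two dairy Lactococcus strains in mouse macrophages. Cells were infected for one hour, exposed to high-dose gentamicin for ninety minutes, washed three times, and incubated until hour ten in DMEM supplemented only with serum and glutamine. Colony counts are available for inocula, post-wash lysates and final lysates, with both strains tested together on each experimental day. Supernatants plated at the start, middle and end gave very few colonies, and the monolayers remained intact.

Survival comparisons can be distorted when an aminoglycoside stays in the medium for hours, enters the macrophages and acts more strongly on one strain. Here the incubation medium held only serum and glutamine as supplements, so there was no prolonged exposure. The counts will be analysed in the standard way, without adjustment or additional experiments.

For each strain and day, we will average replicate wells after converting colonies to colony-forming units (CFU) per well. Percentage uptake will be 100 × post-wash CFU / inoculum CFU. Survival will be final CFU / post-wash CFU, which accounts for differences in the number of bacteria initially ingested.

The primary comparison will be a paired t-test on log survival, paired by experimental day. We will report each strain's geometric mean survival and the ratio between strains, with 95% confidence intervals. Uptake will be reported separately.

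The sparse supernatant colonies and intact monolayers indicate that outside growth and cell loss contributed little. A difference between strains will therefore be read as a difference in survival within these macrophages.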